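Guide RNAs transcribed from a U6 promoter linger in the nucleus. Their partner, the RNA-targeting protein Cas13, may consequently do little in the cytoplasm, although the same guides work better from a cassette that gets them exported. What looks like a molecule's potency partly reflects its routing.

**Exercise**

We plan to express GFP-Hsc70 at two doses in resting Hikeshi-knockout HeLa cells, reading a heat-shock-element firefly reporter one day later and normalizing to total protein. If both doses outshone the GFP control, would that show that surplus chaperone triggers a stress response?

**Solution**

Regulator and target again begin in separate compartments, and without transport the regulator's real effect stays hidden. Hsc70 corresponds to the guide, nuclear HSF1 to its target, and the deleted Hikeshi to the missing route. Beyond the analogy, untargeted Hsc70 is known to brighten this reporter in these cells, perhaps by preserving luciferase, its cytoplasmic client. We might therefore announce a stress response that never occurred.

Raising the dose won't stand in for import. Reroute Hsc70 with a classical nuclear localization signal, confirm its position by imaging, and expect less light. For the untargeted version, measure HSPA1A transcripts, and test how much constitutive luciferase activity survives two hours in 25 μg/ml cycloheximide. Improved survival with unchanged transcripts suggests enzyme stabilization. Consider real HSF1 activation only if transcripts rise too.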